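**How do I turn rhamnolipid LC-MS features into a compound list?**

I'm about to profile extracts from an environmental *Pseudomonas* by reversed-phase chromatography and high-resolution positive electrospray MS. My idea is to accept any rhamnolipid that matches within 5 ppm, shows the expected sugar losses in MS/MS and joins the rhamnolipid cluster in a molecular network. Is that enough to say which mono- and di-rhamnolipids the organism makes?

**Best answer**

You also need to compare retention times within each mono/di pair that shares its lipid chains. Your three criteria describe an ion, and none can show that the corresponding molecule existed before it entered the source.

This matters in practice. With an Arctic *Pseudomonas* strain, faint di-rhamnolipid ions track the same-chain mono-rhamnolipid peaks and turn up in networks, even though genuine pairs normally separate. Purify those peaks and NMR shows mono-rhamnolipid alone. Probably some rhamnose is cleaved during electrospray and attaches to intact molecules, but that is unproven, and a real trace could be too scarce for NMR. How far this extends to other strains is unsettled, so check yours as follows.

1. Get mono- and di-rhamnolipid standards and adjust your gradient until they separate.
2. Inject their mixture and your extract, keeping the amount of mono-rhamnolipid on the column similar.
3. Plot m/z 527.319 (sodiated Rha-C10-C10) over m/z 673.377 (sodiated Rha-Rha-C10-C10). If the mixture gives a little 673 beneath its resolved mono peak, your instrument makes that ion.
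4. Inspect those traces in the extract, then repeat for the other same-chain pairs, each 146.058 Da apart.
5. Accept a di-rhamnolipid with a separate peak at its standard's retention time. Some *Pseudomonas* strains do make them.
6. To settle the main component of a doubtful peak, isolate it for NMR. One anomeric signal, at about 4.6–4.8 ppm in the proton dimension and 99–100 ppm in the carbon dimension, identifies it as a mono-rhamnolipid.

Don't resolve a coeluting pair by automatically keeping the heavier ion and dismissing the lighter as its fragment. You could throw out your most abundant product.

Wherever a weak di signal occurs only under its mono partner, put the mono-rhamnolipid on your compound list and mark the heavier feature as a suspected artifact.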